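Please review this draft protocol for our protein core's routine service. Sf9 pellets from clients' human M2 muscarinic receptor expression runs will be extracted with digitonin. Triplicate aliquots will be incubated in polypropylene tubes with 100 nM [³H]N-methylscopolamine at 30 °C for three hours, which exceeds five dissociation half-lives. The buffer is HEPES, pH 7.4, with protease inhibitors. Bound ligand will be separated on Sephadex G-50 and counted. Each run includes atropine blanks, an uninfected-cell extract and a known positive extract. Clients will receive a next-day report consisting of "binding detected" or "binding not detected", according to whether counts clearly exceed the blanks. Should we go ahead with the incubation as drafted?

I need this incubation to give a clear signal whenever an extract contains a useful amount of functional M2. N-methylscopolamine binds with roughly nanomolar affinity, so 100 nM should be close to saturating even if detergent weakens binding severalfold. Equilibration is at least as fast as dissociation, so more than five half-lives puts me within about 3% of the endpoint. A very rich extract could deplete the ligand, but it would still read positive.

My main doubt is the three hours at 30 °C. The half-life rule assumes a receptor that stays intact, which is safer in membranes than in detergent. Solubilized receptor could decay during incubation, leaving fewer sites than I started with. However, digitonin is particularly good at preserving muscarinic binding, and at this concentration the antagonist should occupy and stabilize the receptor early. Protease inhibitors cover another route of loss. Some decay would matter if I were reporting affinity or site numbers, but it would change a yes/no call only for an extract already near the detection limit. Wholesale inactivation would show up in the known positive, and "not detected" claims no more than the assay observed.

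Could I lose the signal on the column? G-50 excludes the receptor-detergent complex and retards free ligand, and an ordinary quick separation should preserve plenty of binding. The positive extract goes through that step too. Could I get a false signal from so much radioligand? This charged, hydrophilic compound has little tendency to stick to polypropylene or partition into micelles, and any carryover appears equally in the atropine blanks. Endogenous binding from Sf9 cells would appear in the uninfected extract.

I see little risk that the incubation would produce a misleading report for this service. I would go ahead as drafted.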